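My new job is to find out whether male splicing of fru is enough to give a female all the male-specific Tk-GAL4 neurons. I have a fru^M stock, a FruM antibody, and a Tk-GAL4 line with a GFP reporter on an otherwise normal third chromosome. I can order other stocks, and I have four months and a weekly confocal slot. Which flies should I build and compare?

The question names one allele, but any fly I build will have two. If I let convenience choose the second, I'll be assuming that only the number of productive copies matters. Where that assumption fails, a test of what a gene can do turns into a test of whichever stock was nearest.

The quickest cross would give me fru^M/+ daughters. Those are known to fall short of the male five to six cells per hemibrain, so I would understate FruM's role and perhaps spend months pursuing doublesex. It isn't simply that one copy is too little. Males that are +/fru^4-40 have one and are normal, and fru^M/fru^4-40 females have one and match them. With the mechanism unresolved, I have to choose by what is known to work.

My test females will therefore be fru^M/fru^4-40. Since fru and my reporter share the third chromosome, I'll start by recombining the reporter with the deficiency, then balance that chromosome, confirm both components, and cross to fru^M. I'll need +/+, +/fru^4-40 and fru^M/fru^4-40 males, plus females lacking fru^M, all with the same reporter. I'll recognize cells by projections and FruM staining, and compare counts by complete genotype. If the pattern needs narrowing with a recombinase, I'll order Otd-nls:FLPo, because fru^FLP is hypomorphic and would change the very allele pair I've taken such trouble to build.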